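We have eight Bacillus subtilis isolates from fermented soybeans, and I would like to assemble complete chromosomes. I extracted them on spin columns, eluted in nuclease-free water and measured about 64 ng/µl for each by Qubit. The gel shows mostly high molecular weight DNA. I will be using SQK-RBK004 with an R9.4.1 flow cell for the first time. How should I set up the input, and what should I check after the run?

The usual approach is to divide the requested 400 ng by the concentration and pipette that volume. Its weakness is that it ignores the liquid carrying the DNA into the transposase reaction. That matters for Qiagen EZ1 elution buffer, which reportedly inhibits the preparation above 2 µl, possibly owing to sodium azide, although the evidence is slight. Your DNA is in water, so that concern does not apply and the usual calculation is right.

1. Allow the extract to occupy as much of the 7.5 µl input as it needs. Holding it to 2 µl would give up DNA for no benefit.

2. Calculate the volume from each tube's own Qubit reading. At 64 ng/µl, 400 divided by 64 is 6.25 µl. Add 1.25 µl of nuclease-free water to make 7.5 µl, and pipette gently to keep the fragments long.

3. Confirm the mass by multiplying volume by concentration. Any tube at about 54 ng/µl or above can supply the full amount. If one is somewhat weaker, use 7.5 µl undiluted, since a chromosome can close from well under 400 ng.

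4. Go straight to barcoding as the kit directs, with one barcode per isolate. You have enough DNA and no buffer to remove, so an extra cleanup of the extracts would only cost time and material.

5. Sequence until each barcode reaches at least 50× coverage. For a genome of about 4.2 Mb, that is roughly 210 Mb per isolate. Look at the barcodes individually, because a good total can hide a weak sample.

6. Check read lengths and assemble with Flye. Closure becomes less likely when coverage is under about 30×, mean length is under 2 kb or read N50 is under about 3 kb. If a chromosome stays open despite good reads, try a second assembler, and bear in mind that long repeats can also prevent closure.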